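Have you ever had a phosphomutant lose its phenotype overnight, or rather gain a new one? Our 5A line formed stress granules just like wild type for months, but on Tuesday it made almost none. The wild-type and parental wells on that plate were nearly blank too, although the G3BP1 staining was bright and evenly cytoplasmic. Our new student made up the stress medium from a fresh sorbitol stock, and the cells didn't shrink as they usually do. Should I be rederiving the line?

No, don't rederive it. The wild-type and parental cells failed too, and nothing shrank, so the stress medium almost certainly wasn't hyperosmotic enough. Bright, evenly cytoplasmic G3BP1 is just what unstressed cells should show, so the staining worked and Tuesday's plate says nothing about the 5A mutant.

I'd go through the preparation with your student, looking at these possibilities:

1. The stock or dilution may have been miscalculated. Sorbitol is 182.17 g/mol, so a 2 M stock needs 36.4 g in a final 100 mL, and a typical 0.4 M treatment is one part stock to four parts medium. It is an unusually large addition, easily mistaken for a 100-fold or 1,000-fold stock.
2. The medium may have been diluted again on the plate. If it was made at final strength and added to medium already in the wells, the dose could have been halved. Aspirate first and replace it completely.
3. The sorbitol may not have dissolved fully, or may have crystallised in the cold. Look for solids, warm and mix the stock, and check that the right bottle was used.

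If you have an osmometer and any leftover medium, measure it. Normal medium is around 300 mOsm/kg, and adding 0.4 M sorbitol should bring it to roughly 700 or a little more.

Either way, make a fresh batch by dissolving sorbitol directly in medium, using 0.73 g per 10 mL final volume for 0.4 M, or whatever concentration you normally use. Treat all three lines for your usual time, with 0.5 mM sodium arsenite for 45 minutes as an independent positive control. Fix promptly without lingering in PBS, because osmotic granules dissolve quickly once the stress is removed. Thaw an earlier 5A vial only if the controls recover and the mutant alone stays blank.

It's worth adding a quick look at the cells five minutes after treatment to the protocol, since a lack of shrinkage catches this before anyone spends a day staining.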